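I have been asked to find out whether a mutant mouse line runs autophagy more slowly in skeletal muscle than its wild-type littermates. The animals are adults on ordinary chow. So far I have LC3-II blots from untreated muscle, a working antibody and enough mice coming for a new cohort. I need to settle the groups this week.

Those blots confound production with clearance, so I need the LC3-II gained when clearance is blocked. Colchicine, 0.4 mg/kg intraperitoneally at 0 and 24 hours with harvest at 48, usually gives that gain without fasting. Laboratories differ, though, so I will first check it against vehicle in our fed wild types. If LC3-II clearly rises, I can compare colchicine minus vehicle between fed genotypes. If it does not, or we want induced flux, I will seek approval for additional groups fasted during treatment. I will not increase the dose, since 0.6 mg/kg can kill.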